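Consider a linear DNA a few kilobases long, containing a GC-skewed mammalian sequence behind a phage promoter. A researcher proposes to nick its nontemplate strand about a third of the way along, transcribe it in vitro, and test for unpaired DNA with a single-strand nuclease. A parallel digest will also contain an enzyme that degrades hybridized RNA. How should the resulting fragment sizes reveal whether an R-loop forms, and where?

A hasty analysis would treat the parallel digest as a blank and take its fragments for a failed control. Following each strand shows why that lane should be cut the most.

1. Let the DNA have length L, with the nick at distance n from the upstream end. A hybrid extending h beyond the nick covers the template from n to n + h and displaces the other strand as a flap.

2. S1 nuclease alone can attack the flap, but RNA shields the template, which holds the molecule together. The main change is loss of the slowly migrating R-loop smear.

3. RNase H alone removes the RNA without cutting DNA. Unnicked molecules return to duplex, whereas nicked ones retain forks and blobs visible by atomic force microscopy.

4. With both enzymes present, S1 cuts the newly uncovered template. Either the flap has formed hairpins that hinder reannealing or S1 has destroyed it, and the surviving forks make folding the stronger candidate.

5. The upstream product ends at the nick, giving a sharp band at n. The downstream product begins where the hybrid ended, which varies among molecules, giving a smear near L − n − h. As a rough guide, take h to be 100–200 nucleotides. Here the band should lie near L/3 and the smear a little below 2L/3.

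6. Strong cleavage thus needs a nick, transcription and both enzymes. Test each requirement by giving nicked and unnicked DNA, transcribed and untranscribed, neither enzyme, each alone and both together. Nick efficiently, and choose an S1 dose that scarcely affects nicked, untranscribed DNA.

7. Confirm RNA removal independently by loss of the S9.6 antibody supershift. Disappearing bisulfite footprints cannot establish reannealing, since they nearly vanish while structures remain.

If the band and smear appear strongly only in the nicked, transcribed double digest, conclude that a hybrid extended downstream from the nick.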